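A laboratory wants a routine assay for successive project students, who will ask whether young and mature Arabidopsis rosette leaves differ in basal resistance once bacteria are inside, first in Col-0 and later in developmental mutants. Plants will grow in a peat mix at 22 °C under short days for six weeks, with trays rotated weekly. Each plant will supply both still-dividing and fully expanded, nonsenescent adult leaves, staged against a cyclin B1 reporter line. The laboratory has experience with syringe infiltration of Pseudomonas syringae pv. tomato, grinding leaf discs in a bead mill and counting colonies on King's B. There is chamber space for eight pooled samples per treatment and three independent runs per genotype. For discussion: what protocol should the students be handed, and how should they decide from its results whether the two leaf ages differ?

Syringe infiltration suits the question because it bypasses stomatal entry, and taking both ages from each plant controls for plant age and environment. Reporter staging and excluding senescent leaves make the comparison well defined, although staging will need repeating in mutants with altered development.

The strain still needs choosing. Could the usual DC3000 suppress the very resistance being compared? Its coronatine weakens salicylic acid defences after entry, which makes that possible. The rest comes from a small body of experimental evidence rather than from deduction: young and mature leaves can carry equal wild-type populations even though young leaves support more of a coronatine-deficient mutant. Laboratories' findings are mixed, so students should check this in Col-0 first by running both strains.

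They should infiltrate marked leaves of both ages with either an existing coronatine-deficient strain or its wild-type parent, at OD600 0.0002 in 10 mM MgCl₂, and verify that day-zero counts match. At 48 hours they should collect eight samples per age and strain, each pooling four discs from separate leaves, then mill them and plate on King's B. After three independent runs, they should calculate young minus mature log CFU/cm² for each strain and test the age-by-strain interaction. A positive difference with the deficient strain, with a 95% interval excluding zero, supports greater resistance in mature leaves. Equal wild-type counts alone must never be reported as equal basal resistance.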